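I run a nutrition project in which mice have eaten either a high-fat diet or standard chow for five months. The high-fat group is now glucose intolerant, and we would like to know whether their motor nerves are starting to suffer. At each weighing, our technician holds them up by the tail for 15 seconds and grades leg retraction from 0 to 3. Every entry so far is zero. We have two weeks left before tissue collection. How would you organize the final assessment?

Mildly neuropathic mice can hold a normal hindlimb spread through the first minute or two of hanging and lose it only gradually. Most healthy mice keep it for six minutes. Your zeros therefore argue against severe impairment but say little about early disease, and a four-point grade can overlook legs that narrow without clasping. I would proceed as follows.

1. Obtain approval for a six-minute suspension. It is stressful, so ask your veterinarian whether it is suitable for your heaviest animals.
2. Film each mouse hanging from a fixed support for the whole period, with its abdomen in view, and take it down if it shows distress. Do not substitute several short hangs. Fatigue is a possible, untested cause of the closure, and rests might erase it.
3. Settle the measuring rules before viewing. One sensible but unvalidated option is to draw lines from the tail base to both heels every ten seconds and record the angle between them, omitting frames with climbing or twisting.
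4. Code the files to hide diet, although body size may give it away. Average each animal's angles over 1–2 minutes and again over 4–5 minutes.
5. Compare diets in both windows, counting each mouse once and making the later window the primary outcome. Subtract the early angle from the late one, so that a negative value indicates closure.
6. Use the chow group to define normal. If many of them close too, investigate the apparatus and background strain.
7. Graph the angle for each minute. The windows rest on one genetic model at one age, so your animals may follow another schedule, and no universal cutoff exists.

Late narrowing would suggest mild impairment, but body weight could also influence posture. Schedule rotarod and nerve conduction measurements before tissue collection, even if the legs stay apart, and state the suspension time with any negative finding.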